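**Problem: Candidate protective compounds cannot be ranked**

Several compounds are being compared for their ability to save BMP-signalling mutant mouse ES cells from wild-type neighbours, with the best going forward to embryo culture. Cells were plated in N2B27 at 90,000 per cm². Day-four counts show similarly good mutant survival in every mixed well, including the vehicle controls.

**Likely cause:** There may be no killing to prevent. Elimination depends on proline in the medium turning off the mutants' life-preserving stress response. Heavy seeding probably depletes it, so raising compound doses will not help.

**Remedy:** Replate around 20,000 total cells/cm² and supply fresh medium daily with approximately 0.2 mM proline. Not every lab sees crowding protect mutants, so verify this with twofold steps either way. Using vehicle wells of equal total density, compute 1 − (mutant fold increase in mixture / mutant fold increase alone). Resume ranking only once this is clearly positive and monocultures are thriving.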